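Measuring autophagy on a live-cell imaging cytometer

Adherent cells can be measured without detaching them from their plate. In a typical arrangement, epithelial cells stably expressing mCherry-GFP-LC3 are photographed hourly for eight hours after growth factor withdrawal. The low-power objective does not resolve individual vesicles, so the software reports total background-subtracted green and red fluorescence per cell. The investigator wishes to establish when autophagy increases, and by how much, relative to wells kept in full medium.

Whole-cell totals obey the same chemistry whether a camera or a flow cytometer collects them. GFP dims on reaching an acidic compartment, and mCherry disappears as the reporter is digested. These declines can be nearly equal in the early hours, leaving their quotient flat during real turnover.

Seed neighbouring wells with cells expressing mCherry-GFP lacking LC3, and match their treatment and illumination exactly. At every time point, process each channel as follows.

1. In each line, divide the median cell intensity after withdrawal by that in full medium.
2. Divide the LC3 line's value by the control line's value to obtain R, which corrects for nonspecific changes.
3. Record 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation.

Take the onset of each process as the time its score exceeds full-medium variation, estimated from three or more independent runs. Keep the cells alive throughout, since fixation abolishes the lysosomal pH gradient.

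The evidence for early mCherry loss comes from flow cytometry and is inconsistent across laboratories. Test it on the imager by starving cells with and without bafilomycin A1, which should largely preserve both signals.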